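Fluorescence fusion assays aim to measure how far two populations of membrane vesicles merge. Replicates can agree closely, yet exchanging the probes between populations can turn a strong signal into a weak one, possibly because dyes transfer without fusion or some vesicles fuse repeatedly.

Attractiveness experiments have a comparable weakness. Different groups of women consistently slim men's faces in photographs, but stop doing so with 3D models shown from two angles. Nobody knows why.

What these cases share is a condition, constant across replicates, on which the answer depends.

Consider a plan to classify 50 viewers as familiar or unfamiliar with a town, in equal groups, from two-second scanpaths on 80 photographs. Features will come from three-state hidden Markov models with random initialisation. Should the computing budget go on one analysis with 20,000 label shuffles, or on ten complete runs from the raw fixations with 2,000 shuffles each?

The fitting seed occupies the place of probe orientation or picture format. Extra shuffles sharpen a p-value that belongs to one set of fits, making a possibly lucky result look definitive. With brief scanpaths, another seed can reverse the verdict on familiarity, even after averaging across photographs.

Take the ten runs, each with a different seed chosen beforehand. Shuffle at the participant level, verify that shuffled accuracy is close to 50%, and report every run's accuracy, chance level and p-value. Whereas conflicting probe orientations should not be averaged, seeds are interchangeable draws, so testing their mean accuracy with the same shuffles throughout is reasonable, though unvalidated. Never select the best run, and if significance differs among runs, report the classification as fragile.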